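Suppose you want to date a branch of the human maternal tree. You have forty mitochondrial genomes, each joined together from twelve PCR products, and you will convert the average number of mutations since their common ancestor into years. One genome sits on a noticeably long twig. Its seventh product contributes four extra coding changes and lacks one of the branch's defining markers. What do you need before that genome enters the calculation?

You need to know that all twelve pieces came from one person. Mitochondrial lineages are inherited intact, so ask whether another lineage explains both the gains and the loss. If it does, you may be counting a pipetting error as elapsed time.

Most of you would run product seven again. Imagine that it comes back identical. What have you learned about the other eleven? You haven't tested them at all. The minority piece is usually the misplaced one, yet it can be the only piece from the right person, who may not belong on this branch. There is little evidence on how often that happens, so let your own sample settle it.

Go back to the original DNA, since old products retain any exchange. Amplify and read all of seven, overlaps included, and at least one other piece that distinguishes the lineages. Place each on the tree independently. Should seven join the reconfirmed majority, replace it completely. Should seven hold while the majority moves, redo the whole genome. Should the split persist, examine contamination and nuclear copies. Estimate the date only once this is resolved.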